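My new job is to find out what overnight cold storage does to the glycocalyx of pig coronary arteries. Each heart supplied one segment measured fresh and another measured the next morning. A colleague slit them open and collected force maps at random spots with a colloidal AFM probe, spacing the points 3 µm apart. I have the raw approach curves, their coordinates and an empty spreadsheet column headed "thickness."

I'll need a coverage column too. Storage could strip patches without shortening what remains, and pooled fits would still say "thinner," because naked cells mimic a short brush over a stiff body.

So every sound curve stays in, plateau or not. I'll get shallow and deep moduli from F = (16/9)E√R δ^(3/2), where R is probe radius and δ is indentation. The deep contact point Z₀ gives separation h = Z₀ − Z + d + δ, for piezo advance Z and deflection d. Provisional length L and density N come from F = 50k_BT R N^(3/2) L exp(−2πh/L), within 0.2 < h/L < 0.9.

The decisive step is a two-Gaussian mixture on log L and log deep modulus, restarted many times. Short, stiff sites count as bare, and their lengths get dropped. Each segment then receives a covered fraction and a log-averaged length from the remaining sites.

The method rests on a little mouse work, so I'll partially digest a spare segment with hyaluronidase. Curves should move into the bare cluster while both centers stay roughly put.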